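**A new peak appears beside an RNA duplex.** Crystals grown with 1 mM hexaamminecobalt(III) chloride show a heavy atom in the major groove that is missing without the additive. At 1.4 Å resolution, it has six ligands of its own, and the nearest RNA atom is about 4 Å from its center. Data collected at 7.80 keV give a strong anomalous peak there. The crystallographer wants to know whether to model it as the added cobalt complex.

The metal has a complete ligand shell and makes no direct bond to the RNA. That is how hexaamminecobalt(III) normally binds. Its ammonia ligands exchange extremely slowly, so the whole complex enters the groove and is held by charge and hydrogen bonds.

An added salt becomes a poor guide to identity when a weakly binding ion such as Mn²⁺ is coordinated directly by histidines and carboxylates. Stray zinc generally binds those groups more tightly and can take much of the site, which makes measurements across the zinc edge necessary. This duplex offers no such pocket, and zinc will not replace cobalt inside the intact complex under crystallization conditions.

Model hexaamminecobalt(III) in the usual way. Center the cobalt on the anomalous peak, apply the standard ligand restraints, and check for sensible hydrogen bonds to guanine bases and phosphate oxygens. Refine the complex with a single group occupancy, compare its B-factors with those of nearby atoms, and inspect the difference map. The existing data are sufficient for this assignment.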